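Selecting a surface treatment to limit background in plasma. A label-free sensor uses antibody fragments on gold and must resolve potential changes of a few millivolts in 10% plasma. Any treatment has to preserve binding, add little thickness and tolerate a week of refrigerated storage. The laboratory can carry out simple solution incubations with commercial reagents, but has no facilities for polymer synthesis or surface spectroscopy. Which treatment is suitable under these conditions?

A short, hydroxyl-terminated oligo(ethylene glycol) alkanethiol backfill is the best fit. Versions with three to six glycol units are commercially available and form a protein-resistant layer about 2 to 3 nm thick, below the height of the fragments.

Attach thiol-bearing fragments first, then incubate in about 0.1 mM backfill in PBS for an hour, keeping ethanol from the stock at or below 1%. Rinse well and store sealed in sterile PBS at 4 °C in the dark. For fragments without a free thiol, first form a monolayer overnight from 1 mM total thiol in ethanol, including about 10% of the carboxyl-terminated version. Then couple with EDC/NHS and quench with ethanolamine.

Before measuring, condition the electrodes in analyte-free 10% plasma until successive readings agree within 1 mV. Use an identically treated irrelevant fragment as a control, since even good coatings leave some background at this scale. Comparing blank plasma and a low spike on days zero and seven checks fouling, binding and storage without spectroscopy.

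If the backfill suppresses the signal, shorten the incubation or try a commercial sulfobetaine thiol, which also resists fouling well. Mercaptohexanol is thinner and cheaper but fouls more in plasma, while BSA alone is best kept for preliminary work because it can exchange with plasma proteins.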